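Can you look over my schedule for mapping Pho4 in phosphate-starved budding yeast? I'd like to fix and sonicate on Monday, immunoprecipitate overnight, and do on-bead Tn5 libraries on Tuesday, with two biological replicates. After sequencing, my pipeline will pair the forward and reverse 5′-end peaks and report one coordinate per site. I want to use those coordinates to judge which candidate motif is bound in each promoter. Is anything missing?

A quick run would give you tidy coordinates that imply better strand separation than your reads may have. The pipeline assumes that forward ends sit left of Pho4 and reverse ends sit right. When crosslinked, sonicated yeast chromatin is tagmented on beads, many ends land on the wrong side, and ends also favor Tn5's preferred sequences. Ume6 is the main example, with Abf1 and Reb1 apparently similar, so expect it for Pho4 unless you have checked. The loss of end resolution is clear for Ume6, though the resulting error in coordinates is unsettled.

Change Tuesday's work to ligation and allow the extra time.

1. On Monday, sonicate to 100–500 bp and start the immunoprecipitation.
2. Build conventional ChIP-seq libraries by ligating adapters to the sheared ends. With no further cutting, those ends still bracket the protein.
3. Before running the pipeline, display 5′ ends by strand around strong, isolated Pho4 motifs. Make a 200 bp plot and a 2 kb plot, as shoulders can extend well outside the first.
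4. Subtract the forward peak position from the reverse peak position and halve the result. Shift both strands inward by that amount and report the summit.

Should you want to test the faster schedule, divide each replicate's ChIP in two, tagment one portion and ligate the other. Keep size selection and sequencing depth equal. At the isolated motifs, calculate the share of ends on the wrong side after removing background. If that share is consistently greater with Tn5, keep ligating. If it is similarly small in both, Tn5 is acceptable for locating Pho4. If it is large in both, investigate background, clustered sites and how reads were handled. The test reveals mixing, but cannot identify its cause or rule out sequence bias.

Where candidate motifs are so close that you need near-base resolution, use ChIP-exo 5.0, which ligates its first adapter and then trims toward the crosslink. For the rest, go ahead with ligation.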